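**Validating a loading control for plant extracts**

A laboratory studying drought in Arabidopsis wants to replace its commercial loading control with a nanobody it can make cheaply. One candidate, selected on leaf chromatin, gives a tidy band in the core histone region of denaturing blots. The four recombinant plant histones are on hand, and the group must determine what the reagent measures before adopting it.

Load the natural pairs, H2A with H2B and H3 with H4, alongside each histone alone, all four together and leaf extract. Use equimolar mixtures containing roughly 0.5–1 µg of each protein, with matching amounts in the single lanes. Avoid placing partners in neighboring wells, and retain the gel and transfer conditions that gave the band.

The pairs matter because a tidy band can represent a heterodimer epitope, probably rebuilt where overlapping histones lose their SDS on the membrane. Single proteins would all test negative in that event. A reactive pair with unreactive components points to partner dependence, whereas a reactive single histone is sufficient by itself.

This effect has been shown for only one nanobody, and plant histones may overlap differently, so verify it directly. Incubate strips bearing one histone with its soluble partner or buffer, then wash and probe. Only the partner should restore signal. Also compare subunits and assembled complexes by ELISA, diluting from 10 µg/mL, with an irrelevant nanobody and conventional antibodies as background and coating controls.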